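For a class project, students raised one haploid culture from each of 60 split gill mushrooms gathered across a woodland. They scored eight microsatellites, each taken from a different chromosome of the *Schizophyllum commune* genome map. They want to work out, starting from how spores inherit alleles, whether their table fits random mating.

The usual test shuffles each marker separately, which misleads when markers share DNA. In *Lecanosticta acicola*, MD1/MD11 and MD6/MD10 overlap, so each pair must first be reduced to one marker. Here, separate chromosomes assort independently, and all eight markers stay.

Random mating then makes a mismatch between cultures at one locus uninformative about another. Each expected covariance is zero, so r̄d = Σcov(j,k) / Σ√(var(j) × var(k)) should be near zero, and shuffling simulates the right null. Clone-correct, run poppr's `ia` with 999 permutations, and interpret it normally.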